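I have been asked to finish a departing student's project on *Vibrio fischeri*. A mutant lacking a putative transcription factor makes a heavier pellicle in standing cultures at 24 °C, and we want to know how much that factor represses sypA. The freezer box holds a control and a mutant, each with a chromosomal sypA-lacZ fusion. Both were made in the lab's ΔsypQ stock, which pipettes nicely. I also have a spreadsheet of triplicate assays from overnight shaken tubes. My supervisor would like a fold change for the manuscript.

Both reporter strains lack sypQ, so neither can make the polysaccharide behind the pellicle I am supposed to explain. It is tempting to say that a shared deletion drops out of the comparison, but that assumes it does not interact with the regulator mutation. At this promoter, a blocked pathway can make a nearly negligible effect look about twofold. Remaking the same strains would just reproduce a real interaction.

My plan is therefore as follows.

1. I will put the same single-copy fusion into the wild type and the regulator mutant with all their matrix genes present. The manuscript's number will come from these two.
2. I will run the inherited pair beside them, as a separate question about genetic interaction.
3. I will grow independent cultures of all four standing at 24 °C in the pellicle medium. The shaken tubes cannot tell me what happens under those conditions.
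4. I will collect each pellicle with its liquid, break it up thoroughly, and take OD600 from the very suspension I assay. If flecks survive, I will check against total protein, since missing biomass would flatter the stickier strain.
5. I will compute Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
6. I will report the intact mutant-to-wild-type ratio, its confidence interval and the difference in units.
7. I will examine the regulator-by-sypQ term in a two-way ANOVA on log activity. Only close agreement within a narrow interval would let me use the easy strains in future. If the backgrounds disagree, I will recheck strains and normalisation and stay with the intact value.

I should not assume that my regulator will show the distortion. The evidence for it involves just one regulator, the mechanism is unknown, and errors in measuring sticky cultures are not fully ruled out. If my intact ratio sits near one, I will write that there is no substantial effect on sypA transcription and look at other outputs, including the cellulose promoter.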